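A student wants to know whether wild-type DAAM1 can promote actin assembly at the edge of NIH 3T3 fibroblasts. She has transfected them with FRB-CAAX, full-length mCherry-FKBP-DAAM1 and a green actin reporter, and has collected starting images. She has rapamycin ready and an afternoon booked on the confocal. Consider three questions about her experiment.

**1. Why might the standard treatment, rapamycin alone, mislead her?**

Actin appears to retain DAAM1, so poor delivery could resemble inactivity.

**2. What should she add instead?**

She should combine 1 µM rapamycin with 500 nM latrunculin A, which frees DAAM1 by depolymerizing actin. About 15–20 minutes should suffice, but evidence is limited, so she should watch for actin nodes and DAAM1 at the membrane.

**3. How does she then see assembly?**

She quickly washes out latrunculin with warm medium containing 1 µM rapamycin and images straight away, because filaments return within minutes.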